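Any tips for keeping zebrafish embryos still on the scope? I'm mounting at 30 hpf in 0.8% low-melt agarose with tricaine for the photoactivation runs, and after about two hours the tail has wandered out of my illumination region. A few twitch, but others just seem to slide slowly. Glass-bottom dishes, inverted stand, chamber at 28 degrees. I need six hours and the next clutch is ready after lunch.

The slow sliding is probably growth, since the tail is still extending at 30 hpf, though loose agarose can contribute. Mount against the glass in 1% agarose, let it set for ten minutes, then free the tail tip so it can extend without buckling. If the whole embryo moves, dry the glass first and spread the agarose onto the surrounding plastic to anchor it.

For twitching, use fresh, buffered tricaine at about 0.016 to 0.02% in both agarose and overlying medium, and allow ten minutes before mounting. Keep the lid on and equilibrate at 28°C for half an hour.

Growth will continue regardless, so mount spares, leave a margin around your illumination region if you can, and recentre on a somite landmark every 30 minutes.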